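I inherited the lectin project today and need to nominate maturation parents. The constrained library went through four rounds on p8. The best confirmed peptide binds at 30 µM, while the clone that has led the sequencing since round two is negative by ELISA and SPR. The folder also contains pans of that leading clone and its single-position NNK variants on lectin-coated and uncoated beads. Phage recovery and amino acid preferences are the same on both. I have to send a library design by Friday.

The match between coated and uncoated beads is what matters to me. With only weak hits available, I would normally hesitate to reject an early, dominant clone. Avidity on p8 can select binding below the reach of both assays, and diversifying untouched loops can turn such a clone into a good ligand. But that explanation requires enrichment to depend on the target. Here, removing the lectin changes neither recovery nor preferences. Growth or bead binding could explain this, and I need not establish which before dropping the clone.

I will nominate the confirmed 30 µM peptide. Because it is weak, I will keep it on p8 initially, fix its binding loops and fully randomize the other loops in separate libraries. I will then try about ten improved clones on p3, keeping those above twice ELISA background. If none passes, I will stay on p8. Those that pass will get soft randomization of the original loops and full randomization of useful secondary loops. Finally, I will compare several folded synthetic descendants by SPR.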